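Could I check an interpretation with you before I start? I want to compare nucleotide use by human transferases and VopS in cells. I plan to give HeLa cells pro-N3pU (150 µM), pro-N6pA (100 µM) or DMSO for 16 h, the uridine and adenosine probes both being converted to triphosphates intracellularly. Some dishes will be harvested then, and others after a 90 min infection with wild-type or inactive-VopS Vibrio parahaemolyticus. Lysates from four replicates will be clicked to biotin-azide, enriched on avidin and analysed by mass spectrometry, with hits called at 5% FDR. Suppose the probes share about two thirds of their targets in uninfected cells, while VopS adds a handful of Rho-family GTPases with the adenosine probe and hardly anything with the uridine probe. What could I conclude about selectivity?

My first thought is that the human enzymes get 16 h and VopS only 90 min, which might exaggerate the difference. But each is compared across the two probes over the same interval, and VopS arrives with both triphosphate pools already built up. Ninety minutes is enough for its adenosine labelling, so comparable uridine use should show too. The uridine probe also clearly works, since it labels host proteins. Extra time might reveal slow uridine transfer, but that would still be a preference.

You could conclude that, in cells, VopS strongly favours the adenosine probe for modifying Rho GTPases, whereas the human transferases collectively use both probes on largely overlapping targets.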